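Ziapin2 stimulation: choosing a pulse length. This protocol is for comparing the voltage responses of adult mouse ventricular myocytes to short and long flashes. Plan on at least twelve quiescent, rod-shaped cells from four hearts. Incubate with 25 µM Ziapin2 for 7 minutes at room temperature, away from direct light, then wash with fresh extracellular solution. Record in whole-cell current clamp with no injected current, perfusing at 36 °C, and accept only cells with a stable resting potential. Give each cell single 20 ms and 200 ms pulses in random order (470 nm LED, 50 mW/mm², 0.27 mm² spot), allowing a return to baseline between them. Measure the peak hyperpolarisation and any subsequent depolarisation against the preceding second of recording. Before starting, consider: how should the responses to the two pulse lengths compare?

I'll begin with what the molecule does. In darkness, Ziapin2 thins the membrane and raises its capacitance. Blue light rapidly reverses this, so the existing charge produces a brief hyperpolarisation, followed by a depolarising rebound. Because the first effect depends on capacitance changing, it should fade once switching reaches a steady state, even with the light on.

If stable cells gave me a misleading answer, I would suspect the light itself, which a preceding dark baseline cannot test. The spot receives 13.5 mW, or 2.7 mJ in the long pulse. However, water barely absorbs at 470 nm, and a single cell absorbs little. Assuming about 1% absorption, I estimate warming of roughly a tenth of a degree, too little to imitate a millivolt-scale response. Native pigments are unlikely to generate appreciable current in single flashes, and an electrode artefact mainly requires illuminated silver wire, which this small spot should miss. A few unloaded cells would confirm that, but I don't expect it to change the comparison.

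I therefore expect both pulses to give a similar early peak hyperpolarisation, roughly a few millivolts, because at this intensity most switching should occur within 20 ms. Both should then give a depolarisation, whose timing and size may differ somewhat and which may trigger an action potential. I would score those spikes separately from subthreshold responses. Tenfold longer illumination should give nothing like a tenfold larger response, so 20 ms is the sensible starting choice.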